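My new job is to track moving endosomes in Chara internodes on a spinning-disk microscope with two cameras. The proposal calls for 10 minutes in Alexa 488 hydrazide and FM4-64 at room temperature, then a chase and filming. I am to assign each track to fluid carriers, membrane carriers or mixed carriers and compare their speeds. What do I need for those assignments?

I need a track's colour to mean something, and this pulse won't ensure that. In Chara it leaves over two fifths of Alexa-bearing endosomes without detectable FM4-64, whereas prolonged cold loading and a warm chase put both dyes in over nine tenths. My "fluid carriers" could largely reflect the staining. Real sorting remains possible, but these films alone wouldn't show it.

I'll load 2 mM Alexa and 10 µM FM4-64 together on ice for 45 minutes, film after about 40 minutes of room-temperature chase, and name tracks only by the dyes detected.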